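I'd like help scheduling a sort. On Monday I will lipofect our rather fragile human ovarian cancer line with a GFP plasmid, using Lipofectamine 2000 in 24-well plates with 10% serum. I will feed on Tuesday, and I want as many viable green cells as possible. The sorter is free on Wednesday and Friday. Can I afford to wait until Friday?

Either booking depends on how the cells take Monday's handling. A routine preparation can provoke a reaction that spoils cells before their real use begins. BeHAPe cells, a line used for electrical recording, blister after pipetting or resuspension in fresh medium and become hard to record from, probably owing to a stray mutation.

In your case, the complexes can induce apoptosis through caspases. More than half of a sensitive culture may be dead by Wednesday, so even the earlier slot could disappoint.

Blocking caspases can give you more survivors and a larger green fraction. Put 100 µM Q-VD-OPh into the medium 20 minutes ahead of the complexes, and into Tuesday's feed. At 48 hours, wash twice and return to ordinary medium. The benefit should hold through 96 hours, although the evidence covers few lines. Confirm it in a pilot against matched DMSO, with floating cells included in the counts, and book Friday.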